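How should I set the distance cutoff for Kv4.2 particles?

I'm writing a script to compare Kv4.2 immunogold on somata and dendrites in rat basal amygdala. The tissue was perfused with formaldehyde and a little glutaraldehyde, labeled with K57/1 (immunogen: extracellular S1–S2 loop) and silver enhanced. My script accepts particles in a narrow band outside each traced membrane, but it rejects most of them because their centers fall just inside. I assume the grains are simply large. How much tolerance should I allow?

Check which side your band is on before adjusting its width. K57/1 labels the cytoplasmic side in aldehyde-fixed amygdala, even though its immunogen is extracellular. Your script is probably rejecting the specific signal, which should follow the inner edge of extrasynaptic membranes on somata, dendrites and spines.

Large grains and oblique sections do blur positions. However, this antibody also gives peroxidase product inside dendrites and labels the protoplasmic face of replicas, and neither source of blur explains that.

Here is how to settle it for your material.

1. Start from the antibody's known behavior in fixed tissue, and treat an inner band as provisional.
2. Make sure your pilot sections are permeabilized. Use sucrose cryoprotection and freeze-thawing after 4% formaldehyde, 0.05% glutaraldehyde and picric acid.
3. Have the script keep signed distances on both sides, using only membranes cut cleanly across. Plot the distribution.
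4. Do the same for parallel sections labeled against the intracellular C-terminus of Kv4.2, comparing both the side and the structures labeled.
5. Add a method with different weaknesses. Peroxidase diffuses but reveals the compartment. SDS-digested replicas avoid penetration limits and separate the leaflets, and you should search both faces.
6. Run knockout and wild-type mouse sections through the identical protocol, ideally with an independent marker for your neurons. Inner labeling that requires Kv4.2 and matches the C-terminal antibody counts as specific.
7. Set the band from the validated distribution and apply it equally to somata and dendrites. Use the observed side for double labeling too, with matched complementary replicas if the labels occupy opposite faces.

When you write this up, show the predicted epitope separately from the measured label. The reversal has only qualitative support, for this clone alone, and its cause is unknown. Your controls will not identify the bound epitope or show that the native loop faces inward.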